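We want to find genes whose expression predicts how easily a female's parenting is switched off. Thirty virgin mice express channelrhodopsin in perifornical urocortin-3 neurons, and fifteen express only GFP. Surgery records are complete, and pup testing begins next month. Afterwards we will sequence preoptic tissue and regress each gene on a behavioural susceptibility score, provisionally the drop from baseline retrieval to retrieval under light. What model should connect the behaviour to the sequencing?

The regression can only be as good as its score, so start with how a session's result arises:

care = individual level + practice − suppression + noise.

Subtracting sessions removes the individual level. However, suppression depends on history. One unstimulated first encounter can establish parenting that this stimulation no longer overrides. After a baseline, suppression may approach zero even in susceptible females, leaving you to regress genes on practice and noise. No later adjustment recovers it.

The first encounter must therefore be stimulated. You still need an unstimulated reference and a stimulated comparison, which gives ON, OFF, ON. Keep females pup-naive, without familiarisation or screening, and habituate them to the room and tether alone. Give GFP mice identical light and order, with sessions one day apart.

To limit practice, use five-minute home-cage tests from first snout contact, with two pups aged one to four days opposite the nest. Remove pups promptly, and immediately if bitten. Record pups retrieved, latency, nest time with pups and investigation bout length, keeping non-retrievers as censored latencies. Test the group-by-session interaction, expecting the deficit mainly in session three.

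Now define d = OFF − second ON. Its expectation is suppression minus the practice gain. Controls estimate the practice term alone, so

z = (d − mean control d)/s,

where s is the pooled within-group standard deviation of d. Calculate z for fraction retrieved and fraction of time in the nest with pups, then average. Higher values mean greater suppression.

This score is unvalidated and mixes acute with cumulative effects. Before sequencing, confirm that controls improve, that scores vary more among stimulated females and agree with latency changes, and that locomotion, viral expression and fibre placement do not explain them. Compare groups during OFF, because carryover shrinks d. Evidence for the order effect is limited, so pilot both orders if spare animals exist.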